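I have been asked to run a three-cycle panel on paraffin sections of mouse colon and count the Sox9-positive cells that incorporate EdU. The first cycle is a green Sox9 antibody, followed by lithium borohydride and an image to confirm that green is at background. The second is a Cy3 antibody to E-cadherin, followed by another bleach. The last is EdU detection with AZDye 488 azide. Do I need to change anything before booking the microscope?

I would normally count a bleached channel as free, which fails once AZDye 488 is clicked onto EdU in mouse intestinal paraffin sections. That signal withstands two borohydride treatments and can show up as a later green marker.

Here, though, nothing follows the click. My Sox9 image will be taken before EdU carries any dye, and the scheduled background check ensures that Sox9 will not contaminate the EdU image. The click also works after borohydride. The two can share green, so I will run the panel as written.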